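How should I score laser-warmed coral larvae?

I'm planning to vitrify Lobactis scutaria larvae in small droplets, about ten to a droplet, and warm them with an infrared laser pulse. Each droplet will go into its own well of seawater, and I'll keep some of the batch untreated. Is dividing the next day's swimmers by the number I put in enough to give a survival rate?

A coral larva can swim normally without being whole. After vitrification on steel mesh, Lobactis swimmers have about a third to a half of normal volume, likely because larvae split, allowing double counting. The effect isn't established for laser warming, so check yours.

After 24 hours, tally only normally shaped, directional swimmers. Image them and untreated siblings of identical age with a micrometer scale. Fit ellipses and compare histograms and medians of V = (4/3)πb²c (b is half the length, c half the width). Quote swimmers recovered per larva loaded plus relative volume, and call it survival if the volumes match.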